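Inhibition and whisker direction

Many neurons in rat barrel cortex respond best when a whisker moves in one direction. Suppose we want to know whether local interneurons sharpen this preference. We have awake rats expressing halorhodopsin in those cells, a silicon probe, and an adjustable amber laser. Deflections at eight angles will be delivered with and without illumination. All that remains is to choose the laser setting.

Record spontaneous activity and whisker responses before any illumination. Then raise brief pulses from dim, stopping at the first clear increase in spontaneous firing. Keep that setting, since firing indicates suppression better than brightness does.

Avoid surveying the whole power range. Inhibition stabilizes cortex, and strong silencing can abolish responses and leave activity irreversibly bursty, compromising later trials with and without light. This risk is unquantified, and laboratories report different outcomes with bright light. Check your own rats by comparing light-off firing, burstiness, and whisker responses with the original recording, after calibration and at the end.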